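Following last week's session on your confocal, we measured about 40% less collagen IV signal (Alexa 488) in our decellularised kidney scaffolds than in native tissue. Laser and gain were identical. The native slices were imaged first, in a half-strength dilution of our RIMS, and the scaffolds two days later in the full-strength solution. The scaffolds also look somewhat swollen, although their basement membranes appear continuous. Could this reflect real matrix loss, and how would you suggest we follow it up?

It could, but this comparison can't establish matrix loss. My first suspect is the mounting difference, since the iohexol in RIMS dims Alexa 488 more as its concentration rises, and your scaffolds had twice the concentration. Swelling also spreads the collagen out: just 19% expansion in each direction lowers signal per volume by about 40%. Two days of storage, especially in RIMS, or laser drift may contribute. Continuous basement membranes are encouraging, but don't exclude partial loss.

The quickest check is to wash both sets in PBS overnight, equilibrate them in the same half-strength RIMS, and image them in one session at matched depths near the surface. If the gap closes, it was technical. For reportable numbers, stain fresh sections together from at least three kidneys per group, with no-primary controls, keeping the medium and immersion time identical. Measure glomerular diameters to estimate swelling, and compare background-subtracted total signal per whole glomerulus rather than mean intensity.

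If a deficit remains, confirm it by collagen IV ELISA or mass spectrometry, because decellularisation can alter antibody access and binding. Normalise per kidney or to starting tissue mass, as removing cells inflates collagen per final dry weight. Hydroxyproline alone won't settle it, since it measures all collagens.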